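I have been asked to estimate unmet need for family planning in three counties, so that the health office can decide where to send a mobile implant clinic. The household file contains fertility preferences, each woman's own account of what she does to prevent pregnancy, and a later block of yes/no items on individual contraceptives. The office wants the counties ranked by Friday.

If I rely on volunteered answers, I may count women who already have implants as needing contraception. Naming each method uncovers considerable modern use, sometimes doubling implant and injectable reports. I expect modern gains to exceed traditional gains under most-effective-method coding, and possibly rival them when all methods count.

I will therefore calculate weighted unmet need twice, first with volunteered use and then adding the yes/no answers, and see whether the ranking changes. Other teams' findings are mixed and prompts can overcount, so I will check each county's gains by method and interviewer.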